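No deaths, no bleaching and normal photosynthesis would seem to prove a solvent harmless to coral. But one coral passes all those checks in dimethylformamide while throwing out its digestive threads. The reaction is unexplained, and the standard checklist has no box for it.

Fly geneticists face a similar temptation with cells engineered to glow after a DNA rearrangement. Darkness suggests that nothing happened, yet the cell may simply have switched off the region holding the fluorescent gene. In both fields, the evidence appears only if something further happens, so its absence is a poor acquittal.

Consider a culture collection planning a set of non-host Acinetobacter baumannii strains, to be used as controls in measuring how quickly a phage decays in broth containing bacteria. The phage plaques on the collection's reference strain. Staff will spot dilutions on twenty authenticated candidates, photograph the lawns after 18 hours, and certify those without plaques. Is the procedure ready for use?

A plaque, a small hole in a carpet of bacteria, is this laboratory's bleaching or glow. It needs the phage both to multiply and to do visible local damage. A certified strain might therefore replenish the phage, making decay look slower than it is.

Certification should wait. For reasons not established, A. baumannii can support a phage in liquid even when its lawn is unmarked, or clears without separate plaques. Watching the broth's cloudiness can miss this too. Staff should add about 10,000 infectious particles per millilitre to three cultures of each candidate, grow them for three days with daily hundredfold dilutions, and count filtered samples on the reference strain. With phage-only and bacteria-only controls clean, a candidate qualifies if the phage washes out while thriving in a known host.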